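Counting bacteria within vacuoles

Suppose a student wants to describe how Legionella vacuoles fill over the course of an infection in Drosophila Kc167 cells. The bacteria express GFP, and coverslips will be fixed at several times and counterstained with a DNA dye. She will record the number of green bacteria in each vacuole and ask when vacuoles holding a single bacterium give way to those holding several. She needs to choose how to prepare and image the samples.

Count the bacteria directly in intact, fixed cells.

A reason to consider breaking cells open arises in a different measurement, the antibody staining of polyubiquitin on the vacuole surface. According to one laboratory, bright cytosol hides that stain in Kc167 and U937 cells until the vacuoles are isolated. Findings are not uniform, as other laboratories see it in intact U937 cells, so users of that stain should check their own wild-type and dotA controls. Here the signal is GFP made by the bacteria. No ubiquitin antibody is applied, and so none can brighten the cytosol.

The ordinary procedure is as follows.

1. Seed equal numbers of cells on coated coverslips, allowing one for each time and an uninfected one to show autofluorescence.
2. Infect at a dose low enough that most infected cells take up one bacterium. Centrifuge briefly to synchronize contact.
3. After about an hour, wash gently to remove free bacteria, and fix the first coverslip as the baseline.
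4. Fix the others at their assigned times. Use 3.7% formaldehyde for 15 minutes throughout, then wash, counterstain and mount.
5. Choose fields using the host nuclei, so that large green clusters do not bias the selection. Collect z-stacks through the full depth of the cells without saturating the GFP channel.
6. Count the bacteria in at least 100 vacuoles per time in each replicate. Use size classes when crowded rods can no longer be resolved individually.
7. Repeat with independent infections, and plot the distribution of counts against time.

Isolation would add handling and might lose fragile vacuoles, which could distort the very distribution being measured. The student should therefore keep the cells whole and take her counts from the GFP stacks.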